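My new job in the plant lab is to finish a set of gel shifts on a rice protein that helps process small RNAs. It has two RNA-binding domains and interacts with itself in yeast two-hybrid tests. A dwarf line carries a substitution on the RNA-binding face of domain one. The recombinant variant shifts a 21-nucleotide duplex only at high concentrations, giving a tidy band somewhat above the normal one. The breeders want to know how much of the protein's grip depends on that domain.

One band on a native gel can contain one protein per RNA or several. In a protein that associates with itself, damaging a binding domain can increase that number even as affinity falls. My variant has practically the same mass as the normal protein, so its higher band needs explaining before I interpret a Kd. Charge or shape could be responsible, but so could multimers.

I'll start by putting both proteins on the same gel with trace duplex, going from below nanomolar up to micromolar. Low and high loads of normal protein will show me where each of its complexes runs.

Most of my effort should go into the sizing column. For each protein I want at least three concentrations, below, near and above the midpoint, and I'll blot the fractions to find the protein. If the complex keeps eluting earlier as concentration rises, it is probably multimerizing. If it stays put, it is probably a defined species. One run could never show that difference.

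I also need a duplex-only run, since a rigid RNA looks oversized against globular standards, and protein-only runs to learn whether assembly requires RNA. If these rough masses leave the subunit count open, I'll book light scattering.

After that I'll chase preformed complexes with increasing cold duplex. Stepping down to a faster band would point to surplus protein redistributing. Going straight to free probe would leave both a monomer and a stable oligomer possible.

If the counts match, the breeders get ΔΔG = RT ln[Kd(variant)/Kd(normal)]. If they don't, they get apparent Kd values and sizes, since avidity and protein sequestration could push the ratio in opposite directions. I would then test a deletion of domain one, after confirming that it is monomeric.

I shouldn't presume the outcome. Related proteins differ in this behavior, and whatever my recombinant protein does in this buffer may not happen in rice.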